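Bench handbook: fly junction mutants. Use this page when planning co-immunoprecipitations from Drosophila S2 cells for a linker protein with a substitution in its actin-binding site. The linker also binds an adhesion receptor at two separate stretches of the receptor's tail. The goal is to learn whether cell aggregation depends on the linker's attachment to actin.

1. Use the linker constructs from the aggregation assay, because a mutation can behave differently in a shorter fragment.
2. Precipitate wild type and mutant with intact receptor and with receptors missing each stretch in turn. Intact receptor alone could hide a lost contact behind the surviving one.
3. Confirm matched inputs, similar expression and wild-type binding to every version, so that a blank lane means something.
4. Favor the actin explanation if the mutant binds like wild type throughout. If it loses a shortened receptor, record any aggregation defect as confounded.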